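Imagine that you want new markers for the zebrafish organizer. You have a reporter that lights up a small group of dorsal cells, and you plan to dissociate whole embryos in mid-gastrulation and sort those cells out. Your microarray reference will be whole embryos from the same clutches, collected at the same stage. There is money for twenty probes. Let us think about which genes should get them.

The usual approach is to rank genes by enrichment and start at the top. Its weakness is that a ratio tells you what was in the tube without telling you which cells put it there. That matters when rare accessory cells are sorted from whole five-day larvae and compared with larvae of mixed ages. Pancreatic enzymes can then lead the list, and you can pass a hundred genes before reaching real markers.

Now look at the age of our material. Both samples come from gastrulae. A gastrula has no exocrine pancreas, so there are no acinar cells to collect and no store of their RNA to carry along. The stages also match. We have no reason to run an elastase check, no viscera to remove, and no pancreatic grounds for spending probes far down the list.

So we do the ordinary experiment. First, set the fluorescence gate using embryos without the reporter, and exclude debris, dead cells and clumps. Second, collect independent biological replicates, each with its own whole-embryo reference. Third, extract and process the sorted and reference RNA in the same way, normalise the arrays and rank the genes that are consistently enriched.

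Fourth, read the leading names and note where they are known to be expressed. Familiar organizer genes, such as goosecoid and chordin, make useful landmarks. Bear in mind that a gene active both in the organizer and elsewhere will have a muted ratio against whole embryos, so a low position does not mean that your cells lack it.

Finally, do whole-mount in situ hybridization at the same stage, as you would for any proposed marker, and see whether the stain lies in the dorsal cells. For this experiment, begin at the top and give your twenty probes to the most enriched unfamiliar genes.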